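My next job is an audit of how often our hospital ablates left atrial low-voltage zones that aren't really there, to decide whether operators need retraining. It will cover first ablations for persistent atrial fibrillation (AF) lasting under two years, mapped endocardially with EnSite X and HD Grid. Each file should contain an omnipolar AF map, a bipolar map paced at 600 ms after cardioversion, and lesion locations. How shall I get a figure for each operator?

First I must look for a pre-ablation map at 250 ms before scoring any zone as an error. Around nine-tenths of AF zones that disappear at 600 ms come back at that faster rate, so slow maps alone would have me blaming colleagues for reproducible findings.

I'll register the maps, apply a preset overlap rule, and count zones below 0.5 mV at 600 ms as fixed. Where a fast map exists, those low only at 250 ms are functional and those normal on both are unconfirmed. Where fast pacing lost capture or restarted AF, vanished zones are probably functional but untested. Where nobody tried it, I can say only that they aren't fixed.

Whether ablating functional zones helps is unknown, so those lesions get their own column, with neither credit nor blame.

For future cases I'll request both rates before ablation, using an identical catheter, settings and pacing site, with 1:1 capture. I'll report fixed-zone counts now and defer the retraining decision until I can count each operator's unconfirmed zones from paired maps.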